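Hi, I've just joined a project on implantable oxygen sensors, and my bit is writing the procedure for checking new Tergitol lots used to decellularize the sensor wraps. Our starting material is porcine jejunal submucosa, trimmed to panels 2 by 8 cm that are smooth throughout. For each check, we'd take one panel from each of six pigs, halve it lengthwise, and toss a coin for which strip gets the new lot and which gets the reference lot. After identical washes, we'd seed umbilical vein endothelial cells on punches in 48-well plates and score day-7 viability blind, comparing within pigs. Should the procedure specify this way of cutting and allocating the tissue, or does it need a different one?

The quantity to be estimated is the difference in viability caused by the detergent lot, so the two strips in a pair must have no other systematic difference. Variation between pigs in thickness, lipid content and matrix composition may be considerable, but each animal supplies both treatments, and the within-pig comparison removes that shared variation.

Position within the intestine comes next. If the long axis of a panel follows the gut, lengthwise halves span the same 8 cm and share any gradient along it. They differ slightly in circumferential position, which could matter if one contained a Peyer's patch or a region disrupted by entering vessels. The panels are smooth throughout, however, so gross features of that kind are unlikely to be present. Whatever the orientation, the strip centres lie only 1 cm apart, and the coin toss turns any remaining difference into random scatter.

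The geometry must also supply enough material. Each strip measures 1 by 8 cm, and a well in a 48-well plate is about 11 mm across, so ordinary punches of 6 to 8 mm fit both, with several available per strip. Extra detergent entry at the cut edge is negligible because a thin sheet exchanges mainly through its faces, and both halves have equal edge length anyway.

Replication is correctly placed at the level of the pig, giving six paired differences. Chance could assign the new lot to the same side in most panels, but with no expected advantage to either side, this costs little. Identical washes preserve any real difference in how readily the lots rinse out, and blind scoring protects the readout.

The procedure should specify the cutting and allocation as proposed: one panel from each of six pigs, halved lengthwise, with lots assigned by coin toss and compared within pigs. Confidence that this gives a fair comparison is high.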